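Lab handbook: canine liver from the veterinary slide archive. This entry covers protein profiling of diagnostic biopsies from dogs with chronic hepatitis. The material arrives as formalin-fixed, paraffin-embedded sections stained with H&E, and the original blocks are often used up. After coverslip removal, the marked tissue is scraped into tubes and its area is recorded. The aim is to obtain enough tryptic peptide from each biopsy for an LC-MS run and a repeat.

Always wash these proteins on SP3 beads before reducing and alkylating them. The familiar order, with DTT and iodoacetamide added to the lysate, can waste as much as 80% of the yield. Eosin is the main suspect, although the chemistry is unsettled.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8. Omit DTT and iodoacetamide, because the stain is still present.
2. Clear the lysate and add 10 µg of beads per µg of protein, or 200 µg for microdissected material.
3. Add 2.5 volumes of acetonitrile and shake for 10 minutes to drive the protein onto the beads.
4. Remove the liquid on a magnet. Wash twice with 70% ethanol and once with acetonitrile. **Washing at this point is what preserves the yield.** Washing after alkylation is no substitute.
5. Take up the beads in 80 µL of 50 mM ammonium bicarbonate. Break disulfides with 10 mM DTT for 45 minutes at 50 °C.
6. Cool, then cap cysteines with 20 mM iodoacetamide for 45 minutes at 22 °C. Keep the tubes dark, as the reagent is light sensitive.
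7. Incubate with trypsin at 1:50 enzyme to protein overnight at 37 °C. Give a second equal dose for four hours to complete digestion.
8. Add formic acid to 1% first, which improves recovery, and then acetonitrile to 95%. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO. This removes lingering SDS.

Support for this order is narrow and comes from human brain, so verify it before using irreplaceable biopsies. Prepare equal amounts of stained and unstained liver from several dogs in both orders and assay the peptides fluorometrically. With washing first, stained yield divided by unstained yield should be near one. Also compare missed cleavages and check that profiles group by dog. Protein counts at equal loading can look normal even when most of the sample is gone.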